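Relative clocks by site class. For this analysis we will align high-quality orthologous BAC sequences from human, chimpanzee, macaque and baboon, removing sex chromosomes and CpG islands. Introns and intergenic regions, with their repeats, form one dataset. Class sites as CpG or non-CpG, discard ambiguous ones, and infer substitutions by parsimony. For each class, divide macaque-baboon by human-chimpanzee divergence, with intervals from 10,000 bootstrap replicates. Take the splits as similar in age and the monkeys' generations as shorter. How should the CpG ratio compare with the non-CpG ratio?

I start from how the mutations arise. Non-CpG changes depend more on replication, so shorter generations should yield more per year. Most CpG transitions come from deamination of methylated cytosine, which depends more on elapsed time.

Parsimony suits slowly changing sites in close relatives, and silently assumes that repeated hits are rare. CpGs mutate roughly ten times faster, so I could miss changes or misclassify ancestral sites. However, each pair differs by only about 1% overall, and roughly 10 to 15% at CpGs. With ambiguous sites discarded and similar depths in both pairs, I expect much of the bias to cancel in the ratio. The clock argument also assumes germline methylation, which holds for most primate CpGs outside islands.

I also wonder about pooling, since repeats are CpG-rich and introns undergo transcription-coupled repair. Yet both pairs are compared over orthologous sequence, so regional rate differences largely cancel. Creating the contrast would require a substantial lineage-specific shift in one sequence type, which seems unlikely among these close relatives.

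I therefore expect the CpG ratio to be lower than the non-CpG ratio and near one, particularly for transitions. The non-CpG ratio should exceed one, perhaps 1.2 to 1.4 as a rough estimate, reflecting the monkeys' shorter generations.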